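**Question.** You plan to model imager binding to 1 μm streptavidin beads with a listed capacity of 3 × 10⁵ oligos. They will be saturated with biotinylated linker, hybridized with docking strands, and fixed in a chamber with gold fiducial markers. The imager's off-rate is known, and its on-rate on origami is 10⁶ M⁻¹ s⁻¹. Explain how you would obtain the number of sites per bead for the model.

**Model answer.** Stage drift is a natural worry, but the fiducials allow it to be corrected.

The weak point is the step from a maximum load to a number of reacting partners. In a structure built by successive binding steps, incomplete assembly or blocked access can leave the second far below the first. Crowding might cause either, though this is unconfirmed.

Only docking strands that are both attached and open to imagers belong in this model. Entering the listed capacity would probably inflate the predicted binding enormously.

Such beads can have about a thousand times fewer sites than listed, typically hundreds, although just one product has been characterized. I would therefore count events across whole beads, using HILO and astigmatism with 100 ms frames. At 500 pM for 30 minutes, each site averages 0.9 events. After isolating each bead with DBSCAN and merging consecutive localizations, I would simulate event totals for different site numbers and invert the relation, correcting for unvisited and revisited sites. The model should receive the resulting distribution together with that same origami on-rate.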